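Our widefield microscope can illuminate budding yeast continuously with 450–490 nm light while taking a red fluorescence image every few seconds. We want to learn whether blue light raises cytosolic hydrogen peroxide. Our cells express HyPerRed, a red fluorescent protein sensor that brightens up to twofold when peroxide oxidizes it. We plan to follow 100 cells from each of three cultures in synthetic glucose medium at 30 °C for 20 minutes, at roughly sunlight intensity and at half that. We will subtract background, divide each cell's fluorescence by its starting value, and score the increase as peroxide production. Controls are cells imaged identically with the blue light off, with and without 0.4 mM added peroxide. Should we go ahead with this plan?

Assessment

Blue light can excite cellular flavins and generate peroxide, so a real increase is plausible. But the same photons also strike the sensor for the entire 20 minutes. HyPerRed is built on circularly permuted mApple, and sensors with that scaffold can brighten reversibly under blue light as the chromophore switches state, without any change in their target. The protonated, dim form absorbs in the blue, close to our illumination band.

Absorbed photons can also destroy a chromophore, so should we expect the traces to rise at all? Switching and oxidation both have ceilings, while destruction continues for as long as the lamp is on. A cell could gain peroxide and still grow dimmer. Both our controls have the blue light off, so neither measures that loss, and dividing by starting brightness leaves it in place.

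Nothing in our design gives the relative rates. It took experimental measurement to find that fading usually wins under such illumination, after a flat couple of minutes, and that brighter light steepens the fall. That knowledge has a narrow base, so we should measure the fading on our own microscope.

We should go ahead only after adding identically illuminated cells carrying the peroxide-insensitive C199S variant. For every time and intensity, we will divide the normalized HyPerRed signal by that variant's average, which should also cancel shared switching. A ratio climbing above one would be good evidence of peroxide even while both traces drop, provided the probes bleach alike.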